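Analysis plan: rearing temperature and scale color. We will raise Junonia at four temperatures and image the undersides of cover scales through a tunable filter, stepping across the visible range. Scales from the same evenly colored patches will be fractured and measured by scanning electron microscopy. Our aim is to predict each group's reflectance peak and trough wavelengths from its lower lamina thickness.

The natural first choice is an unadjusted ideal film model. However, Junonia spectra can lie some 60 nm redward of it, with fitted thickness about 20 nm above sectioned thickness. Because outcomes differ among laboratories, we will test for this locally.

After verifying both instruments against a reference film, we will take at least twelve thickness readings from three or more scales per patch. We will model index 1.56 in air, average over thickness and illumination angle, and compare mean feature positions across hues. Only a consistently directed difference will prompt fitting an offset, a first remedy of unproven accuracy.

Why the shift occurs is unsettled. Sublayers, curvature and ridge birefringence are candidates. So are shrinkage or imaging error, possibly with an underestimated index. Slight tilt is too small to account for it, and subtracting the metal coating enlarges it. Our comparison cannot choose among the candidates, which leaves the procedure unchanged but means we will report both thickness estimates. We will retain an offset only if it improves predictions for patches withheld from fitting.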